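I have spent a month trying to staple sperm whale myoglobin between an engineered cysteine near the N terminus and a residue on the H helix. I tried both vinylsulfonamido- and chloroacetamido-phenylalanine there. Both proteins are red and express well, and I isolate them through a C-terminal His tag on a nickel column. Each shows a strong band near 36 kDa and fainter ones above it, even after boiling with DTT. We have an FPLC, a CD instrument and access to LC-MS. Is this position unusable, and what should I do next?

You cannot tell yet. Both electrophiles can give dimers and oligomers at good sites when myoglobin is His-tagged and nickel-purified. Tag histidines might attack the electrophile, or the resin might crowd chains together, but the cause is unsettled and the evidence is narrow. Save your present samples for comparison.

1. Place a TAA stop before the tag and express the same design. This is the change that matters most. A protease site is no substitute, since the damage may precede cleavage.
2. Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and clarify.
3. Apply the supernatant to SP Sepharose Fast Flow. Elute in that buffer with a linear gradient reaching 500 mM NaCl in 60 minutes at 1 mL/min.
4. Check the fractions for chains truncated at the amber codon, and pool the clean ones.
5. Concentrate on a 10 kDa filter, adjust to about pH 8.5, and leave overnight to promote the remaining stapling.
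6. Exchange into 50 mm potassium phosphate, pH 7.0.
7. Run SDS-PAGE alongside the unstapled parent and your tagged samples. A long-range staple migrates faster than the parent. Divide that band's intensity by the sum of the stapled, parent-like and dimer bands to estimate the yield.
8. Some dimer may persist without the tag. Remove it on Superdex 75 in the pH 7.0 buffer.
9. Confirm chloroacetamide closure by a loss of 36 Da. Vinylsulfonamide closure is mass-neutral, so add iodoacetamide and look for the 57 Da gain that reveals unreacted cysteine.
10. Measure melting temperature, heme retention and activity. Even a complete staple may add no stability or cost most of the activity.

If vinylsulfonamide closes only partly, let the chloroacetamide version decide the matter, as it tends to close more fully and stabilize more. Move the site only if that version also disappoints after this treatment.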